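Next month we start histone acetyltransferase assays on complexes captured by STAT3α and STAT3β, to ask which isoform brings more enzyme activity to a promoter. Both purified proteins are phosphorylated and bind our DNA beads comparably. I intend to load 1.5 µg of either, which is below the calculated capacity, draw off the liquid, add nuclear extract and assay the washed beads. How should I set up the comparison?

Titrate each isoform for coactivator recruitment before measuring activity. Run about 0.06 to 4 µg in doublings through your exact capture procedure, include beads without STAT3, and blot an established partner coactivator of both. Use the least protein that brings each isoform near its own background-corrected maximum.

Those amounts could differ several-fold despite comparable DNA binding. Recovery can decline with added factor even below capacity and after drawing off the liquid, so 1.5 µg might make a good recruiter seem enzymatically poor. Whether STAT3 behaves this way is uncertain until you see the series.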